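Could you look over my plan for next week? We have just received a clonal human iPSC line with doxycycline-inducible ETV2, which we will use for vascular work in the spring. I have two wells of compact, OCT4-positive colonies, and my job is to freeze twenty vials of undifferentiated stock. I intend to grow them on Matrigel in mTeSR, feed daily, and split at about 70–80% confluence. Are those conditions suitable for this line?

A hasty answer would strip out the insulin and crowd the wells because the line carries ETV2, and that would spoil your stock. Near confluence and plain DMEM/F12 are for the three days when doxycycline drives endothelial conversion, during which insulin lowers purity. You are banking undifferentiated cells, so no conversion is wanted, and the insulin in mTeSR helps maintain them.

Go ahead with daily mTeSR and your usual splits, keeping doxycycline out. Freeze healthy cultures before they become confluent, then thaw one vial to check recovery and pluripotency markers.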